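A test held under one set of conditions favours whichever entrants happen to work best there.

Some sensors detect molecules through the refolding of short DNA strands. At certain temperatures a strand still binds its target but gives no signal, probably because its starting shape has changed. Screening at only that temperature would eliminate a usable strand.

Similarly, newborn mouse pituitary cells form far more organoids, or miniature tissues, than adult cells do in a lean medium. The rich medium developed for adults hides this advantage, possibly because newborn cells already make several of its ingredients. Both tests mistake a mismatch for a lack of ability.

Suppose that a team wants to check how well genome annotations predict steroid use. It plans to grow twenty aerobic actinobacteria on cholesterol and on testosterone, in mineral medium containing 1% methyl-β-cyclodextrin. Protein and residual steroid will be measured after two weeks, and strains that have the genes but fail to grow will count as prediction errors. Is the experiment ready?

The cyclodextrin, a carrier for poorly soluble compounds, is this experiment's single temperature or single medium. Bacteria that it serves badly could fail despite having every necessary enzyme, and correct annotations would be blamed.

The resemblance supplies no mechanism, and none is established. What is known is that carrier needs differ from one strain–steroid combination to the next. Some strains grow on cholesterol with the surfactant tyloxapol but not with cyclodextrin, and others do the reverse. Neither a steroid's solubility nor growth on a different steroid tells you what to use.

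The team should add a carrier-free condition and one with 0.05–0.5% tyloxapol, confirm that each strain tolerates the carriers, and give every condition steroid-free and uninoculated controls. No failure to grow should count against an annotation until all three deliveries have been tried.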